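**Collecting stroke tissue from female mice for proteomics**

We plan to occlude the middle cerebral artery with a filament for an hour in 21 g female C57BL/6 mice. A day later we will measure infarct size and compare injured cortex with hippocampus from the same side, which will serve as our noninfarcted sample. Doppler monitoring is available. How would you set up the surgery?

The first instinct is to clamp the common carotid, but many C57BL/6 mice need it to supply the posterior cerebral artery. Clamping can infarct your hippocampal sample and roughly double the lesion.

Leave it open and enter through the external carotid stump. Tie the pterygopalatine artery during occlusion to curb collateral flow, and use a 1.5 mm coating to keep the posterior artery's origin clear.

Findings differ among labs, and the supporting evidence is from males, so stain posterior sections from a few females before committing tissue to proteomics.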